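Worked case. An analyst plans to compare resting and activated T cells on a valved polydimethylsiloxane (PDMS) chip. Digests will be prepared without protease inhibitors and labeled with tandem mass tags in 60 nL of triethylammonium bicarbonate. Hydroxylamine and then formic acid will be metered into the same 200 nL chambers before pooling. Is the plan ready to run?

Every reagent is familiar, but the finishing steps earned their reputation in tubes. When a method moves into a new material, successive additions must be considered together, since their mixture may do there what neither would do alone.

The pair that matters here is the quencher and the acid. Inside PDMS, hydroxylamine followed by formic acid can produce bubbles and dark channels, the latter suggesting polymer damage. Displaced or stranded sample would weaken some reporter signals and could distort the apparent effect of activation.

The plan needs a different quencher first. Tris consumes excess tag and avoids these effects, with no need to replace the bicarbonate buffer. The analyst should add 20 nL of 200 mM Tris at pH 8, allow an hour with shaking, and only then add 80 nL of 10% formic acid.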